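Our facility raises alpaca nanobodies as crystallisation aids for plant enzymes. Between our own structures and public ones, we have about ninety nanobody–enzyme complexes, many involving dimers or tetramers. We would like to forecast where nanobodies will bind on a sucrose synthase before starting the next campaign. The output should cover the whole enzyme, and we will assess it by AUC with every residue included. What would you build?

I would build a spatially summed log-odds score, taking most care over its background. Label enzyme residues within 4 Å of the nanobody as epitope and put everything else, including the core, in the background. Although nanobodies cannot reach the core, excluding it strips out the surface-versus-interior composition that gives the sum much of its power. Modelling accessibility separately does not bring all of that back.

1. Within homology-separated training folds, down-weight redundant enzymes and use pseudocounts to estimate L(a) = log[p_epitope(a)/p_background(a)].
2. On the complete oligomer without nanobodies, total L × (1 − 0.8d/k) over residues at Cα distances d up to k. Tune k between 4 and 28 Å.
3. Blend this as (1 − α) × total + α × exposure and tune α. Measure exposure as minus the number of neighbours in the half-sphere facing the side chain.

Nanobodies may favour different sites from conventional antibodies, so check the transfer. Run a surface-filtered table on identical folds, pair the AUCs by enzyme family, and switch only if it wins.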